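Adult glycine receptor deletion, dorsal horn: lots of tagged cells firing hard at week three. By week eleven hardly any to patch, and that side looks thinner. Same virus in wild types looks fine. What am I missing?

My best bet is that the cells are dying, with weeks of lost inhibition causing excitotoxicity, though that needs confirming in dorsal horn. The healthy wild types argue against viral toxicity, provided dose and survival time matched.

Count NeuN-positive and tagged cells against the other side at weeks three, six and eleven, starting with any stored tissue.

- Fewer neurons means real loss, so late phenotypes may reflect a lesion. Cleaved caspase-3, Iba1 and Fluoro-Jade C may catch it happening.
- Normal total counts with fewer tags suggest shrinkage and reporter loss, so amplify with an antibody.
- Plenty of tagged cells in fixed tissue suggests they die during slicing, so try NMDG recovery.

Record and test behaviour at weeks two to four for now, since late survivors are a selected population. To test whether firing is responsible, co-express Kir2.1 and look for rescue. Also check the mice for biting or skin lesions on that side.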